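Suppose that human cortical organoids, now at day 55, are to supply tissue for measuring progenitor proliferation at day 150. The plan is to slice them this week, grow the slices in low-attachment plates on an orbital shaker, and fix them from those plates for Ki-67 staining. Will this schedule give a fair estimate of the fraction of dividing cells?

Start from what produces the count. Cells divide in living tissue, and living tissue needs oxygen and nutrients, which diffuse in from the medium. As an organoid grows, its centre lies farther from that supply, and beyond about 100 days the core is often necrotic. A count from starved tissue partly reflects the starvation. Slicing shortens the diffusion distance, so cutting early preserves more of the tissue that you want to measure.

Next, ask whether early cutting costs anything that this measurement needs. It does when mature slices must later attach to coated glass, because slices floated for days or weeks fail to stick. Such work calls for cutting on plating day and tolerating a dead centre.

Here the slices go from the shaker into fixative. No step between cutting and counting requires living tissue to attach, so a loss of adhesion cannot affect the result. The benefit of thin tissue remains.

Slice this week as planned, keep the slices in suspension, and at day 150 divide the Ki-67-positive nuclei by the total nuclei in comparable regions.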